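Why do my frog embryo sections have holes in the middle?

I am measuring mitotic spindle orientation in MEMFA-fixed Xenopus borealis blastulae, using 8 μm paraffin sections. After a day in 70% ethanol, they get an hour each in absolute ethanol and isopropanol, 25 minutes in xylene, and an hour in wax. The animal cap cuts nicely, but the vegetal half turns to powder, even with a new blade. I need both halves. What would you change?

Lengthen the xylene step to 12–16 hours. Keep your alcohol steps, and follow the overnight soak with one hour in paraffin at 65°C.

Powdery tissue makes people cut back on xylene, yet yolk-rich Xenopus embryos are said to section better with much more. Your vegetal cells may still contain alcohol when they reach the wax, leaving them unsupported.

This rests on informal experience, and the mechanism is unproven. Check it in your species by dividing one batch between 25-minute and overnight clearing, then comparing the fraction of intact sections per embryo.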